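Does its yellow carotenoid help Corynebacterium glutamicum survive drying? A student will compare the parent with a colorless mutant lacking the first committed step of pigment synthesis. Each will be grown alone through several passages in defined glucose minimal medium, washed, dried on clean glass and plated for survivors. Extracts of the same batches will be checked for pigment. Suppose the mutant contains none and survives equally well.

Any pigment must derive from an intermediate that is either made inside the cell or taken up. An early deletion sets only the first source to zero. In soil, hosts or communities, the second might remain, which would call for feeding tests and a late-step deletion.

Here, pure cultures in minimal medium and clean glass supply no carotenoid intermediate. Both sources are therefore zero, as extracts of the tested cells confirm. Compare the surviving fractions as usual, and conclude that the pigment is dispensable for surviving drying under these conditions.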